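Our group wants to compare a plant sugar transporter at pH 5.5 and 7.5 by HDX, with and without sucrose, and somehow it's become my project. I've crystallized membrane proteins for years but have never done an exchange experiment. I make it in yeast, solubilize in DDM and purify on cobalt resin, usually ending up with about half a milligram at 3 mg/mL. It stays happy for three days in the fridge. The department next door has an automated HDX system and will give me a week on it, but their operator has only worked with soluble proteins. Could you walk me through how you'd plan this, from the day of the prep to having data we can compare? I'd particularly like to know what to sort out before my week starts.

I'd run four states from one prep, and settle peptide coverage and pH correction before your week. Chemical exchange is about 100 times slower at pH 5.5, so equal labeling times aren't directly comparable.

1. Ask for a pilot day a few weeks ahead. Try an ice-cold phosphate or glycine quench giving pH 2.5 from both buffers, with 0 to 4 M urea, and online pepsin digestion. Try nepenthesin II if coverage is poor, expecting gaps in the helices. Agree on a guard column, detergent washes and diverting late-eluting DDM to waste.

2. Confirm sucrose binding and stability at both pH values, including the longest incubation. Affinity is often millimolar, so aim for 10 to 20 times Kd in both protein and D2O solutions. A nonbinding sugar makes a useful control.

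3. On prep day, follow cobalt with size exclusion into lightly buffered 150 mM NaCl with about 0.02% DDM to remove imidazole. It may alter exchange in only some states, so even equal carryover need not cancel. If you have to dilute the eluate instead, first test each state with and without imidazole. Concentrate sparingly, then split. At 3 to 5 µg per injection, 60 injections take up to 300 µg, so use a separate prep for the pilot.

4. Prepare matched D2O buffers with MES and HEPES, remembering that pD is the meter reading plus 0.4. Preincubate each state for 30 minutes, then dilute tenfold to label at 20 °C.

5. Label in triplicate for 10, 30, 100 and 1,000 seconds at pH 7.5, and 100, 1,000, 3,000 and 10,000 seconds at pH 5.5. This gives three matched pairs, provided the robot manages 10 seconds.

6. Randomize runs, wash between samples, and include undeuterated and maximally deuterated controls. Finish within your three-day window, keeping the remaining days for repeats with fresh protein or aliquots you've shown survive freezing.

7. Compare with and without sucrose at each pH first, since that needs no correction. Then compare across pH at matched times, trusting changes supported by overlapping peptides.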